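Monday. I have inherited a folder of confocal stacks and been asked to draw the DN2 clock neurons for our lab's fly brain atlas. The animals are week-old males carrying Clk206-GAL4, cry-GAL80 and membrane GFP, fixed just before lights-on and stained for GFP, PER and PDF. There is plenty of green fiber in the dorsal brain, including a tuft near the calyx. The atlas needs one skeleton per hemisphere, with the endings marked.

It is tempting to trace everything green, since cry-GAL80 ought to remove the CRY-positive cells. But repression can work in one group and fail in the next, probably because GAL4 and GAL80 levels differ. In this genotype I should expect s-LNvs and DN1as alongside DN2s, even if the fifth LN is dark. Tracing everything could give the DN2s their neighbors' branches. I have no general failure rate, so these stacks must decide.

My most important move is to give every cell type of the parent driver a row on my sheet. I will delete a row only when the counterstained brains show that those cells lack GFP.

Next I will inventory the somata in each brain by position and PER. Adding anti-CRY would not settle identity, because one DN2 can be weakly positive.

Then I will trace the unwanted cells. The s-LNvs are PDF-positive, rise from the accessory medulla and end near the DN2 somata. The two DN1as have anterior dorsal somata and branch in the posterior lateral horn and around the calyx, so that tuft may be theirs. They also descend beside the s-LNv tract, but that fiber is often invisible, and missing it will not rule them out.

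What remains goes provisionally to the DN2s. I expect one branch across the dorsal midline and another running forward around the superior lateral protocerebrum toward the anterior optic tubercle. Inseparable overlaps stay unassigned. So does the anterior loop if DN1ps or large DN3s are also labeled, since they can share it.

Before submitting, I need independent, narrower drivers, particularly for the endings. Mixed labeling can suggest that DN2s enter the tubercle, although they stop short. I will order a split-GAL4 line, use 20xUAS-6xGFP in case it is weak, and inventory its somata as well. Wherever DN2s are verifiably alone, I can trace directly.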